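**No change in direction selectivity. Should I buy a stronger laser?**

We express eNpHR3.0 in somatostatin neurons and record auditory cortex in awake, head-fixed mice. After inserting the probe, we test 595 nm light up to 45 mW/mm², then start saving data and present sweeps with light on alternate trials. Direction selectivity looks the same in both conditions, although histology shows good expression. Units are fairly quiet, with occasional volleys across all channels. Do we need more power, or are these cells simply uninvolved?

**Best answer**

Most people would first turn up the light, but your opening power test may already have changed the cortex. Excessive interneuron suppression can wipe out sensory responses and leave lasting bursts. Somatostatin cells seem to sharpen selectivity by restraining recurrent activity, so once that activity is disrupted, silencing them may do little. Alternating trials cannot help, since both conditions inherit the same state.

With no recording from before exposure, your null is unresolved. Repeat it this way, preferably in unexposed mice.

1. Record spontaneous firing and reference sounds before switching on the laser. Look for sustained activity. Bursts separated by quiet can also come from bleeding, drilling heat, or repeated penetrations.
2. With no sound playing, raise brief pulses from a very dim start. **Stop at the first clear rise in firing and hold that intensity throughout.** This may take just 1–3 mW/mm² at the surface, but let each animal's firing decide, since brightness is a poor measure of suppression.
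3. Confirm that the spontaneous population increase, 100 × (on − off)/off, lies within 25–100%.
4. Interleave conditions with sweeps of about 5–40 octaves/s. Start the light 500 ms before sound onset and end it 300 ms after offset.
5. Subtract each condition's baseline from the 200 ms preceding the sound, and set negative responses to zero. Compare |U − D|/(U + D), where U and D are the upward and downward responses.
6. Compare light-off firing, burstiness, and evoked responses before calibration, after it, and when you finish. A persistent shift makes a null uninformative about normal function.

Expect a partial loss of selectivity, mainly through larger responses to the non-preferred direction. Even in healthy cortex, a null with partial suppression cannot exclude a role.

The lasting change is one lab's unquantified observation, its masking of tuning effects is inferred, and results elsewhere are mixed. Step 6 tells you how your own preparation behaves.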